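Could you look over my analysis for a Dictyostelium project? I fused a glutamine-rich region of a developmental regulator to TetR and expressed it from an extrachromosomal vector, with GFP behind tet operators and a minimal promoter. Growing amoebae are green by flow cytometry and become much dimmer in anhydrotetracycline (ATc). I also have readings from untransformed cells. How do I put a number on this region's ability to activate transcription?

You need one more strain, expressing TetR with nothing attached. ATc removes the entire fusion from DNA, so the dimming includes any transcription that TetR itself caused. In Plasmodium berghei, that can account for essentially all of a fusion's signal. The evidence comes from one reporter design, and the effect may be negligible in amoebae, so measure it.

1. Build fusion and TetR-only strains as single copies at one locus, with identical promoters and reporter. Variable plasmid numbers would confound the comparison.
2. Add a fusion strain without operators to test operator dependence, and a constitutive GFP strain for scale.
3. Confirm similar TetR protein levels, then measure all strains at the same growth stage, with and without ATc.
4. From untreated means, calculate fold activation as (fusion − untransformed) / (TetR-only − untransformed). If the denominator is near zero, use fusion minus TetR-only.

Call the region active only if it significantly exceeds TetR-only across independent experiments. Otherwise, report no detectable contribution. Give the ATc response separately, as a description of the switch.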